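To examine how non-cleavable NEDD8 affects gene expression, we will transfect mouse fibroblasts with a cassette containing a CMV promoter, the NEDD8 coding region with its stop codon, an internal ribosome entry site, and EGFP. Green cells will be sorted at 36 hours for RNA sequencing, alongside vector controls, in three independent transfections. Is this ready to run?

Seeing another domain encoded upstream of a fluorescent marker made me check the connection. A closely tethered partner can darken a tag, probably by hampering folding or maturation. Non-cleavable NEDD8 does so when fused straight onto EGFP in mammalian cells, and without a spacer a sorter would miss many expressing cells.

For that to happen, the two must share a polypeptide. In this cassette, translation stops after NEDD8 and starts afresh at the entry site, so EGFP is made as a free protein. It will mark transfected cells in the ordinary way. Go ahead as written, setting the gate on untransfected cells and sorting the controls in the same session.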